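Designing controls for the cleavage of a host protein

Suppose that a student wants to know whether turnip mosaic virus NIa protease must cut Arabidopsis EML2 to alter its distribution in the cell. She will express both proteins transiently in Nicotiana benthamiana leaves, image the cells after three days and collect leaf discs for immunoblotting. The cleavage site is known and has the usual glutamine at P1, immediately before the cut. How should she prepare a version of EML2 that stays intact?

The obvious design replaces the P1 glutamine with alanine, but EML2 altered in this way is still cut in leaves, giving fragments of about wild-type size. Treating it as resistant could make an effect that needs cleavage seem independent of it.

A candidate control must therefore pass a cleavage test. Tag it and the wild type at both ends, and express each with active and with inactive protease under the imaging conditions. Blot for both tags, as one fragment may be scarce, and score fragments instead of remaining full-length protein. A mutant passes when it gives none beside a well-cleaved wild type. It fails when fragments of about wild-type size appear only with active protease.

After a failure, the first thing to try is alanine at both P2 and P1. The long EML2 isoform with both changes, expressed from pBINplus, shows no detectable cleavage by turnip mosaic protease. The P2 change is the likely reason, though isoform and vector may contribute. The student should copy that whole construct and put it through the same test before imaging.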